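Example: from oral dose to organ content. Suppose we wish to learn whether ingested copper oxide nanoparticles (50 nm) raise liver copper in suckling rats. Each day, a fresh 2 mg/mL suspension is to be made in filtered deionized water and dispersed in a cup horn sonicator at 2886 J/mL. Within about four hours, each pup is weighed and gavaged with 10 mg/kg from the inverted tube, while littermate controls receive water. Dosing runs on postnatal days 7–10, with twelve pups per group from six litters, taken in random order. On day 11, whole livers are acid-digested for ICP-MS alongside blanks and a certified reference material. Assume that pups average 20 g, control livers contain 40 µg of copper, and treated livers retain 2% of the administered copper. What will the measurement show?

Start with the mass balance. A 20 g pup receives 0.2 mg of copper oxide in 100 µL daily, or 0.8 mg over four days. The oxide is about 80% copper, so you deliver 640 µg of copper, and 2% retention adds about 13 µg to the liver.

You might wonder whether the particles clump during the four hours, giving later pups a different exposure. Some agglomeration is likely, although deionized water avoids salt-driven clumping. To change your answer, it would have to remove much of the delivered mass or sharply reduce absorption. Inverting the tube resuspends settled material, and the particles then meet milk and gastric fluid, which alter their aggregation and begin dissolving them anyway. Random order also spreads any timing effect among pups. I would expect a little extra scatter at most, particularly as your 2% already describes what is retained.

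The other consideration is the naturally high copper content of suckling liver. If pups vary by roughly 15 to 20%, the standard error of the group difference is about 3 µg, with littermate matching helping further. Variation would need to be about twice that to obscure the increase, and ICP-MS error at these amounts is only a few percent.

You should see about 53 µg of copper per treated liver against 40 µg in controls, a rise of roughly 32% that should be detectable. That shows ingestion raises total liver copper, although acid digestion cannot tell you whether it arrived as particles or dissolved ions.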